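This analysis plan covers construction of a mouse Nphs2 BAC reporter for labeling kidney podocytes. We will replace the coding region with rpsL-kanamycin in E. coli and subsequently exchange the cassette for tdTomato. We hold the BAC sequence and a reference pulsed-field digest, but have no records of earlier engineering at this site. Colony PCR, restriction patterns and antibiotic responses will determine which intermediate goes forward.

The absence of a precedent at Nphs2 leaves the cassette's orientation unsettled. Even a temporary cassette with its own promoter can yield no stable intermediate in one direction, so typical recombineering efficiencies cannot guarantee usable colonies. Human transthyretin requires the cassette to oppose the gene, but that single locus establishes no general rule.

We will therefore construct both orientations in parallel. The two primer pairs will share their 50-base homology arms, with the 24-base cassette-binding segments exchanged between forward and reverse primers.

Each orientation will be scored separately against three criteria:

1. Colonies screened in 96-well plates must give both junction products, using primer pairings appropriate to that orientation.
2. Positives must show the predicted pulsed-field restriction pattern.
3. After transfer into a fresh streptomycin-resistant host under backbone and cassette selection, regrown clones must retain that pattern and be streptomycin sensitive.

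Either orientation may qualify. If one fails despite working controls, we will advance the other instead of repeating it. With recombineering restored, tdTomato will be inserted in the direction of Nphs2 under streptomycin selection. Retransformation, digestion, and sequencing of the insert and junctions will confirm the product.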